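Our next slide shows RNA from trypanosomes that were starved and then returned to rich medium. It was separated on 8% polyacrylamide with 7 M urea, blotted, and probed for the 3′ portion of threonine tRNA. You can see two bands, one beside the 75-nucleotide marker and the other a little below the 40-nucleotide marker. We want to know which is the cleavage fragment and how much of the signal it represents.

Recall when gel order becomes unreliable. In starved Trypanosoma brucei, threonine tRNA missing just its three-nucleotide CCA tail runs slightly above intact tRNA on this gel, so close neighbors must be identified by their 3′ ends.

Now look at our markers. These bands differ about twofold in apparent length, far more than that small displacement could explain. We can read them normally. The lower band is the 3′ half, and the upper is essentially full length. Subtract background, then divide the lower signal by the sum of both.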